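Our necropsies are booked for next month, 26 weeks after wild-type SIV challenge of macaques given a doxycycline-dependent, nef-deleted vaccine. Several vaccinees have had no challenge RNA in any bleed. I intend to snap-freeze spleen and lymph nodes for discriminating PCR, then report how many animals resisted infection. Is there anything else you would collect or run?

Counting PCR-negative animals as uninfected misses infections that were already suppressed or cleared. Keep viable mesenteric node cells and fix some spleen as well. Measure T cell cytokine responses to Nef peptides your vaccine cannot encode, and stain the spleen for wild-type Nef, since either signal suggests that challenge virus made protein. Report aviraemic animals with reproducible traces as having probable controlled or cleared infection, separately from viraemic animals and those negative throughout. Evidence for these assays is thin, so run vaccine-only controls, and do not treat negatives as proof of sterilising immunity.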